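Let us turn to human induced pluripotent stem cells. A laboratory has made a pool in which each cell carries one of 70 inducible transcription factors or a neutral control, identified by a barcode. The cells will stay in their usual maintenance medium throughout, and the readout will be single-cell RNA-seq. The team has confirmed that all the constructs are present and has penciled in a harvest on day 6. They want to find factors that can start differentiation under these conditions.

Six days sounds sensible in a medium that opposes differentiation. But consider what happens to mouse embryonic stem cells in serum plus LIF. Powerful factors transform expression in 12 to 24 hours, and the responding cells then fall behind through slower division and death. At a cost of one doubling per day, only about an eighth of their original share remains on day 3. The best factors become the hardest to test.

So plan around an early harvest, provisionally at 24 hours. That figure rests on limited mouse evidence, and you must recalibrate it for human cells. Induce a few known strong and weak factors in separate wells. Record markers, cell numbers, and death at 12, 24, 48, and 72 hours, and put the main harvest at the earliest clear response.

If you can pay for another sample, take it near 72 hours, adjusted to your pilot, to pick up slower factors. An early hit stays on your list even if it has vanished by then.

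Next comes the scoring. Leave out the genes encoding the library's factors, and reduce the data to about 50 principal components. Find every cell's distance from the control centroid, subtract the controls' mean distance, and divide by the standard deviation of their distances. Test each factor against controls with Mann–Whitney, requiring an adjusted P under 0.01. Do the same with pluripotency and lineage gene sets, and look separately at which way expression moved.

Always print cell counts next to scores, since a barcode can be detected in too few cells to support a test. Retest any dwindling factor by itself.

Finally, remember that an early profile shows a program just beginning. To learn whether the cells have committed, withdraw the inducer in a separate experiment and profile them on day 7.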